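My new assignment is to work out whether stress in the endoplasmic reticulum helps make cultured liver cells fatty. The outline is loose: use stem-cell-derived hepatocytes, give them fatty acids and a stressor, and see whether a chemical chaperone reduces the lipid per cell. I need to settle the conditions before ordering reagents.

My first instinct, like anyone's, is to find the mixture that makes the most fat and then try to prevent it. But that mixture can conceal the very response I want. With TUDCA in one human iPSC-derived line, rescue is evident up to 50 µM palmitate, dwindles at 100 µM and is lost at 200 µM. I can't assume identical cutoffs for my cells, so I'll compare 0 and 50 µM with the lab's standard load.

Each cocktail will contain 25 µM oleate and 1 µM thapsigargin, preceded by 500 µM TUDCA or vehicle. I need fats alone at each load to tell what the stressor contributes, as well as carrier and thapsigargin alone, all at equal albumin. I'll score lipid per cell and nuclei at 18 hours.

Should every load fail, I'll check that thapsigargin adds lipid and TUDCA lowers 4-hour CHOP mRNA. Otherwise I'll keep the standard load if it shows clear rescue, and go low if only the low ones do. I'm ordering an unrelated chaperone too, and will blame ER stress only if it also reduces lipid and stress markers.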